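"No worse than the blank, so harmless" can be the wrong verdict on an extract delivered in artificial saliva. Saliva alone can raise the inflammatory signal IL-8 in oral cell monolayers, for unknown reasons. In general, a blank that produces the response can conceal it in the sample.

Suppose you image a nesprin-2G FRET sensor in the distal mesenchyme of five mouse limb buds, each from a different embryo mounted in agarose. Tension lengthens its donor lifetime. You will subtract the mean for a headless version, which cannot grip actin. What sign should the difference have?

Look at the baseline: it is an intervention too, and whatever it adds gets deducted.

| Role | Oral cells | Limb bud |
|---|---|---|
| Assumed zero | Saliva | Headless construct |
| Raised reading | IL-8 | Lifetime |
| False verdict | No irritation | No tension |

**Prediction.** Most sensors give a positive difference, but expect a negative one here. On limited evidence, this control reads longer than its sensor in limb buds. The cause is unproven, and compression does not follow.

**What to do**
- Compare both means with donor-only, which should be longest.
- Check the control's localisation and regional stability.
- Test whether Rho-kinase inhibition shortens the full-length sensor's lifetime.
- Estimate the fast decay, probably autofluorescence, from the whole field, and keep it out of the reported lifetime.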